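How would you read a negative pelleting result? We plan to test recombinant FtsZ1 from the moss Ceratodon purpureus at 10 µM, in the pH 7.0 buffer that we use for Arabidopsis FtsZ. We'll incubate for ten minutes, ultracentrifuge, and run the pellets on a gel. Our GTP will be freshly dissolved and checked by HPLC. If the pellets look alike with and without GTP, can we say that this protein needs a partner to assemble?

Best answer: Most people would suspect degraded GTP, which your HPLC check takes care of. I'd look instead at the fact that a negative result would rest on a single recipe, developed for another species. Even similar proteins can differ sharply in solubility, and one that has already clumped may never get to show what it can do.

Your centrifuge collects aggregates along with filaments. If the Arabidopsis buffer precipitates your FtsZ1, the pellets will match, and you could declare a self-sufficient protein dependent on a partner.

There is a specific reason to check. Recombinant FtsZ1-2 and FtsZ2-1 from another moss, Physcomitrella, aggregate at neutral pH and with increased KCl, so Arabidopsis-style and stroma-like buffers serve them badly. Yet each assembles alone, given GTP, in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. The cause is unknown and the evidence covers only those two proteins, so for Ceratodon this is just a suspicion.

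Split a small preparation at lysis between your usual buffer and glycine-KOH at pH 9.5. Take the first half into your pH 7.0 assay buffer and the second into the pH 10 mixture, spin both without GTP, and measure what remains dissolved. Then test 5 mM GTP in whichever keeps the protein soluble, running supernatants beside pellets and looking for filaments by electron microscopy.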